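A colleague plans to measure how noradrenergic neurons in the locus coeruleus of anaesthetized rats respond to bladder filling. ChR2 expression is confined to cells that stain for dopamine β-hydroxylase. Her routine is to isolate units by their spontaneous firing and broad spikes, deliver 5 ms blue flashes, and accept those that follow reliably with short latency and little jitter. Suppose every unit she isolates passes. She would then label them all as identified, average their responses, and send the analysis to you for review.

Her analysis would be sound as it stands.

The trouble with brief flashes concerns the units they reject. In the rat locus coeruleus, some opsin-expressing neurons respond slowly and variably, probably because their photocurrents are small, and some light-excited units need pulses of about 0.1–1 s. When a recording contains units that fail a brief-flash test, calling them opsin-negative risks throwing away noradrenergic cells. That is the occasion for provisional tagging with long pulses, together with a slice check of their specificity, since results with them differ between labs.

Here, no unit fails. She isolates the units by their spontaneous activity before applying any light, so the flashes have not selected the sample, and every member of it then locks to a 5 ms pulse. Whatever makes some cells slow, her criterion has excluded none. Reliable, prompt, low-jitter firing is good positive evidence of tagging, and longer pulses could not add a unit to her list.

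She should label all the units as tagged and average their bladder responses as planned.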